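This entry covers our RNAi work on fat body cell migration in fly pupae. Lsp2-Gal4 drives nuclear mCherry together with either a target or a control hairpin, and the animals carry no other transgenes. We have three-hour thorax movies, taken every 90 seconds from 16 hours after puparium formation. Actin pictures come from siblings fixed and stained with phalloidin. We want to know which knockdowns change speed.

Compare the speeds directly, as usual.

1. Use the existing movies. Reporter bias arises when living cells express an actin probe. With this driver you would then choose LifeAct-GFP, because Utrophin-GFP and even the familiar, normal-looking GMA-GFP alter speed. Here phalloidin is added after fixation and cannot affect migration.
2. Correct nuclear tracks lasting at least 90 minutes, since false links distort distances, and divide path length by duration.
3. Compare knockdown and control using pupal means, because cells sharing an animal are not independent.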